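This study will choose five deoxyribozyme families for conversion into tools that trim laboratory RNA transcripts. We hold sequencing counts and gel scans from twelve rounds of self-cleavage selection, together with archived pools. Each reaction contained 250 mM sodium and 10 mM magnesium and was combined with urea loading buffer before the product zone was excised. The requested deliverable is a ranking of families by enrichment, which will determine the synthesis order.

Ranking will be restricted to families with demonstrated strand scission. Enrichment measures arrival in the excised zone, and carried-over salt can fold intact guanine-rich strands into shapes that migrate there despite the urea. The top families could therefore be useless for trimming RNA. The frequency of this artifact is unknown, so every candidate will be tested.

Representatives will carry different labels on either side of the cleavage site. Reactions will receive twofold EDTA over magnesium, followed by ethanol precipitation, a 70% ethanol wash and resuspension in 7 M urea with EDTA and no added salt. Samples will be heated at 90 °C for five minutes and loaded immediately, because refolding takes only minutes.

A family qualifies if its labels separate into two fragments of the expected sizes. A fast band carrying both labels counts as intact DNA. Guanine runs alone will not disqualify a family.

Qualifying families will be ranked by their read frequency in one round divided by that in the preceding round. If folded strands dominate, synthesis will wait while we reselect from an early pool using this workup.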